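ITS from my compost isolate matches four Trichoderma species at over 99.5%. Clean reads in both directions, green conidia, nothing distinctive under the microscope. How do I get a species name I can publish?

Sequence tef1 and rpb2, because ITS can't separate closely related Trichoderma species.

1. Amplify both from a single-spore culture, using EF1-728F with TEF1LLErev, and fRPB2-5F with fRPB2-7cR. Make sure tef1 covers the large fourth intron.
2. Compare against ex-type sequences, since many GenBank entries are misnamed. The usual thresholds (Cai and Druzhinina, 2021) are at least 99% for rpb2 and 97% for tef1, both to the same species.
3. Confirm with maximum likelihood trees for each gene and both combined, including the closest relatives.
4. Deposit the sequences in GenBank and the strain in a public collection.

If the genes disagree or miss the thresholds, publish it as Trichoderma sp., or as "aff." its nearest relative, and ask a taxonomist whether it could be new.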